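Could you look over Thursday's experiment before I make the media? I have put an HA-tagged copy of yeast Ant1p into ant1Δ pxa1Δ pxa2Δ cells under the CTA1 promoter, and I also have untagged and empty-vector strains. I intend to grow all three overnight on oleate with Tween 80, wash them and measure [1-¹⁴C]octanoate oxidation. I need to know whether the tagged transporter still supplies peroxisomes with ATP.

Go ahead with oleate. It becomes a problem when the transporter readily carries oleoyl-CoA, as ABCD2 and ABCD3 do, because that substrate apparently competes with ATP. Those proteins call for ethanol cultures. Yours is Ant1p, an adenine nucleotide carrier whose activity is readily detected after oleate growth.

Incubate the washed cells with 10 µM labelled octanoate for an hour at 28°C. Add labelled CO₂ to acid-soluble products, and divide by time and cell number. A rate well above vector and near the untagged strain's indicates that your tagged protein works.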